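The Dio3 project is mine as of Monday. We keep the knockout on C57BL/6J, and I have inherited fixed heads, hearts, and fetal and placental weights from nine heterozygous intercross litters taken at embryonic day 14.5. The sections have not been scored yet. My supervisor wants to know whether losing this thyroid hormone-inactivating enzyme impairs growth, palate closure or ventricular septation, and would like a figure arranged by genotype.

A quick plot by genotype could declare growth normal when entire litters are undersized, and dismiss open palates in wild types as background. Dio3 acts in the uterus and placenta, so my supposed controls may be affected too.

I therefore need wild-type × wild-type pregnancies from our colony, matched for age and parity, running beside new intercrosses. I will collect both at days 14.5 and 18.5, choosing dam numbers from the variance among my existing litters.

The figure gets four columns: nulls, heterozygotes, intercross wild types and wild types from wild-type parents. Dio3 is imprinted, so I will label heterozygotes as having mixed parental origins. Column one minus three estimates the genotype effect, three minus four the shared effect, and one minus four the total.

Each age gets its own model, since the direction can flip, with cross, genotype, sex, litter size and a random litter effect.

I will score blind and plot defects against weight. An opening at 14.5 could just be delay, which the later collection will test. Altered hormone exposure in wild-type siblings remains a hypothesis either way.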